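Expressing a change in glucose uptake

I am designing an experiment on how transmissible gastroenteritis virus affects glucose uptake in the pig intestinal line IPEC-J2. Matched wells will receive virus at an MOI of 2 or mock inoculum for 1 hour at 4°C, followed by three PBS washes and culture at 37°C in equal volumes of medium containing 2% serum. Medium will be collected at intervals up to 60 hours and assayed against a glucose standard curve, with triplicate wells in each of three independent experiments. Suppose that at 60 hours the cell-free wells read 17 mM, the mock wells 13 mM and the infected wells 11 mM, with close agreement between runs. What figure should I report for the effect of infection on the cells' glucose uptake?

The cells' consumption is the glucose missing relative to the cell-free wells: 4 mM for mock and 6 mM for infected cultures. Comparing 11 with 13 mM would describe only what remains.

Evaporation could distort these differences, but with equal volumes and comparable plate positions it scales both by the same factor and cancels in their ratio. Both groups also share the cold incubation and washes, and neither approaches glucose exhaustion.

Cell number need not cancel, because infection can alter survival and division. To explain the whole increase, however, infected wells would need about 50% more living cells averaged over the incubation. That is implausible for matched wells in 2% serum with a virus more likely to kill or arrest cells. Any such loss would make the increase per surviving cell larger.

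The figure to report is a 50% increase, or 1.5-fold, in net glucose consumption per well over 60 hours (6 versus 4 mM), with its uncertainty calculated across the three experiments. It is a cumulative measure of uptake by the culture, and expressing it per cell would require viable counts over the time course.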